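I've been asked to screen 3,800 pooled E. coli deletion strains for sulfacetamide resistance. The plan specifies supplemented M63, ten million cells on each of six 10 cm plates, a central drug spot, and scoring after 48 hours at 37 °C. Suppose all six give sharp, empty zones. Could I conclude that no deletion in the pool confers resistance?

Coverage would be most people's worry, but this inoculum puts dozens of cells of an average strain in the selective band of each plate.

What bothers me is drawing a negative from a single look at a customary time. Something that accumulates slowly stays below detection, just as something nonexistent does. I remember that rare sugar-binding proteins displayed on phage can remain unfindable after the usual few selection rounds, possibly because weak binding and slow growth limit their enrichment. Further rounds can bring them out.

My equivalent would be a resistant cell, still hampered by drug, that hasn't yet built a visible colony. All six plates would miss it alike, and I'd wrongly write off the library.

So no: with a sulfonamide, 48 hours is too early, however well it serves other classes. I'll photograph then, mark the result inconclusive and score on day seven, against parent-only plates of the same age. If the zones are still bare, I'll report only that no resistance was detected under these conditions.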